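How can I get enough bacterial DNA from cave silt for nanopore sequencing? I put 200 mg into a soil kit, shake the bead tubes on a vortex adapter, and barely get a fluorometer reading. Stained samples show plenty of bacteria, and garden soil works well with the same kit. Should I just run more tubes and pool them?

Best answer: Try removing the silt before lysis. Even 200 mg can forfeit more DNA than its clinging bacteria add, and pooling repeats that loss. Solids that help in soil extractions tell you little about sediment.

Add counted gram-positive and gram-negative cells to spare replicates. Wash with phosphate buffer, settle the grains at 500×g for 10 minutes, then pellet the supernatant at 10,000×g for 30. Beat some pellets alone and others with their silt returned. Measure the spikes by digital PCR and adopt whichever recovers more. Experience varies between labs, so run this check first.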